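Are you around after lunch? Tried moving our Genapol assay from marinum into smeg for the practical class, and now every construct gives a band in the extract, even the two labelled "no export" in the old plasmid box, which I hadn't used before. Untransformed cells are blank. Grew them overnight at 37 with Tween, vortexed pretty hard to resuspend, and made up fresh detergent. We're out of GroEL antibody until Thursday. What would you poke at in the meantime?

I'd poke at leakage first, since overnight smeg may be well into stationary phase, and hard vortexing won't help. The blank untransformed cells suggest the band is your protein, but don't tell you how it got out.

- Run your existing extracts beside a whole-cell lysate and stain with Coomassie or silver. Similar patterns point to lysis or carried-over cells. An RpoB antibody that recognises mycobacteria would also do, if you can borrow one.
- Repeat one positive and both negatives at an OD600 of 0.6 to 0.8, comparing gentle pipetting with vortexing. Spin twice and filter half of each extract at 0.2 µm. If filtering removes the band, it was carryover.
- Check the new Genapol dilution, usually 0.5%, and compare it with the old batch if any remains.
- Send both "no export" plasmids for sequencing today and look up their history. The labels could be wrong, or only hold in marinum, particularly as smeg lacks ESX-5. They might also refer only to the medium, since a YxxxD/E motif mutation can block release yet leave the protein Genapol-extractable. If your substrate has its own upstream esx pair, deleting that pair is a better bet, but check that the protein is still made and the extract is blank.

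Save extracts and pellets for Thursday. If GroEL is absent from the extracts and the plasmids are right, those proteins may still be reaching the envelope, by their usual route or another in smeg. For the class, I'd then use a cytoplasmic protein with the same tag as your negative, or hand out boiled marinum fractions that you know work.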